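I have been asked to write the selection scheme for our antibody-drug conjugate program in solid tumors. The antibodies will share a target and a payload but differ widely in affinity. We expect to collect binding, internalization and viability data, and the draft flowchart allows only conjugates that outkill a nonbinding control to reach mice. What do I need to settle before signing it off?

I should put one viability failure that binds and internalizes into xenografts against our best killer and the control. Moderate anti-GPC3 binders carrying pyrrolobenzodiazepines can fail in culture yet win at low doses, and ours might too.

I'll match loading and molar doses, reduce dosing until our favorite only partly works, and wait six to seven weeks for regrowth. If the favorite wins, I'll keep it. If the reject beats the control and rivals or outlasts the favorite, I'll delete that filter and try admitting on specific binding and internalization.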